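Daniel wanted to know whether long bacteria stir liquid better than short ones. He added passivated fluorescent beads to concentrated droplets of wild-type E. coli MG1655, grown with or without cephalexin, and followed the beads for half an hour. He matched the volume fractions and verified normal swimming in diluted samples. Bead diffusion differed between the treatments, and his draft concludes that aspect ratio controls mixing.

The conclusion is premature, because the treatment may have altered two properties at once. When E. coli expresses Antigen 43, doubling its length with cephalexin can sharply raise autoaggregation. Beads report whatever moves them, and fluorescence images of beads will not reveal whether that was free bacteria or clusters. Healthy motility after dilution leaves the question open. So would normalizing a concentration series, since sticking itself grows with encounters. Neither the size nor the direction of the error is established, which rules out a numerical correction.

I would ask Daniel for the following work.

1. Hold both preparations at the greatest concentration for thirty minutes and examine the bacteria themselves, or compare settling.
2. Should Antigen 43 cause clusters, move both arms of the experiment into Δflu.
3. Establish that deletion alone preserves collective motion and chemotaxis.
4. Establish that drug-treated mutants remain separate and swim normally, then repeat the bead measurements.

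If the original cultures prove free of clusters, his present data can stand. Clusters that persist without flu would point to another cause, perhaps a different adhesin.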